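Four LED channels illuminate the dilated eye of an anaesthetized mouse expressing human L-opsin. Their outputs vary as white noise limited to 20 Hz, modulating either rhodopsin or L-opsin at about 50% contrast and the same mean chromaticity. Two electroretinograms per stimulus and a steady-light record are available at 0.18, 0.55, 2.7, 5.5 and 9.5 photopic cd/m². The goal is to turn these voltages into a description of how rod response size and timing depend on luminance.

1. Let s(t) be the modulated pigment's excitation contrast. To a linear approximation, voltage is v(t) = ∫h(u)s(t − u)du + noise, where h is the impulse response.

2. Multiply by the earlier stimulus and average to obtain C(τ) = mean[v(t)s(t − τ)]. Unrelated noise averages away, leaving a scaled h, smoothed by the limited bandwidth. Substituting a counterphase LED for s would negate C, so use pigment excitation. Treat the steady-light record identically to obtain the noise floor.

3. Isolation determines which pigment is modulated, but voltage includes downstream circuitry, so nothing fixes the sign of h. Dim light gives a trough N1 near 32 ms, a peak P1 near 60 ms and a trough N2 at 105 to 140 ms. Around 2.5 to 10 cd/m², h can instead approximate the negated cone response at nearly full size, positive near 15 ms and negative near 40 ms.

4. A trough search would therefore mistake an inverted P1 for N1, which makes prior classification the decisive step. For each trace above noise, calculate r = cov(C, T)/[SD(C) × SD(T)]. Take T first as the dimmest rod response, then as the negated L-opsin response at that luminance. A strong positive r identifies the matching shape, whereas r² discards polarity.

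5. A curve must follow the same feature throughout, so admit only rod-shaped levels. Report inverted traces separately. Flipping them would invent rod peaks, and zeros would imply no response.

6. For admitted levels, average the first 6 ms as baseline. Measure N1 and N2 from it, P1 from N1, and latencies from zero lag.

7. Correlate the repeats point by point, treating poorly reproducible levels cautiously, especially near 2.7 cd/m².

This reasoning allows inversion without establishing its cause. Horizontal cell signalling is one candidate, and spectral errors are not excluded. Observations elsewhere are inconsistent, so establish whether and where your own traces reverse.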